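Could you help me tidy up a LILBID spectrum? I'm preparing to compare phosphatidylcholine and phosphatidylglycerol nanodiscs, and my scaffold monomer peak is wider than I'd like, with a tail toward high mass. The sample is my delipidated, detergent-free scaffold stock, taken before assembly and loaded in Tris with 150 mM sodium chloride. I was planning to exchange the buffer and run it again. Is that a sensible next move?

Yes, go ahead with the exchange. Lipid choice affects peak width when scaffolds are released from assembled discs. In that case, short saturated phosphatidylglycerol or a smaller disc helps, while moving to a neutral headgroup does not. Your protein is delipidated and has yet to be assembled, so salt adducts are the likely cause. Pass it through two desalting spin columns equilibrated with 50 mM ammonium acetate near pH 7, then remeasure at the same laser energy. Save the cleaned-up spectrum as your bare scaffold reference.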